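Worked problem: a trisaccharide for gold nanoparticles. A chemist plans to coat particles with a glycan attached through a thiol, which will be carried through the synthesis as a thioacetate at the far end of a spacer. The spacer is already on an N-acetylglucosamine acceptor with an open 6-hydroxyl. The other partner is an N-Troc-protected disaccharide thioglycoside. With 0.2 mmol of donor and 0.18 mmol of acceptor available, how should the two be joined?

Most chemists would first combine the sugars and add NIS/TfOH, then switch to p-toluenesulfenyl chloride (p-TolSCl)/AgOTf if that disappointed. Both attempts can be expected to give little trisaccharide. The promoter might react with the thioester, although this is unproven. What matters in practice is the order: treating the donor with p-TolSCl/AgOTf before it meets the acceptor gives roughly 70%.

The donor is stirred for half an hour at room temperature in dry dichloromethane (2 mL) over freshly activated 4 Å sieves (100 mg), then chilled to −78 °C. AgOTf (0.6 mmol) in 1:1 ether/dichloromethane (0.5 mL) is added clear of the glass, followed after five minutes by p-TolSCl (0.2 mmol) from a microsyringe.

The acceptor is withheld until the donor spot has disappeared on TLC, typically inside ten minutes. It is then trickled down the wall in dichloromethane (0.5 mL), and the flask is brought to −20 °C over an hour. When the acceptor is spent, quench with diisopropylethylamine (100 µL) and filter through Celite.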